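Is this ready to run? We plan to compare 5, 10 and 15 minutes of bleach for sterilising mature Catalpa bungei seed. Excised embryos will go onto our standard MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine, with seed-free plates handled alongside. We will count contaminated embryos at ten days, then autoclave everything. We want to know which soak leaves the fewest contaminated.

Best answer: Stray microbes from the hood or medium would be the usual objection, but your seed-free plates cover that.

You are also borrowing a standard recipe from other species, which can spoil an experiment when the answer depends on the tissue thriving. On this medium, mature C. bungei embryos give brown callus that dies on subculture, for unknown reasons. People seeking somatic embryos therefore use a cytokinin-rich medium and keep the green, compact callus.

Your answer, however, depends only on whether bacteria or fungi grow out. They can do so whether or not the callus has a future, all three soaks share one medium, and nothing will be subcultured. Run it as written, and compare the contaminated fractions on day ten.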